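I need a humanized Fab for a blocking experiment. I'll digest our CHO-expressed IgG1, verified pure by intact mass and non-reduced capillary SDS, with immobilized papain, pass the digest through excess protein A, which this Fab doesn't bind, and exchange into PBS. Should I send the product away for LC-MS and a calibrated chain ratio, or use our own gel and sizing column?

Leftover Fc is the usual concern, but your protein A step removes it along with undigested antibody.

The subtler question is whether size can identify a product when its relatives may run alongside it. On brain blots, for instance, full-length amyloid precursor protein can be counted as the slightly shorter secreted form. When Fab chains are expressed directly, some humanized heavy-chain fragments pair with themselves and pass for Fab in CH1 capture, SEC-MALS, gels and melting curves.

That mispairing happens during assembly in the cell. Your IgG is already known to be correctly paired, and papain simply cuts its arms off. Use your own column and gel, looking for one peak near 50 kDa and reduced chains near 25 kDa.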